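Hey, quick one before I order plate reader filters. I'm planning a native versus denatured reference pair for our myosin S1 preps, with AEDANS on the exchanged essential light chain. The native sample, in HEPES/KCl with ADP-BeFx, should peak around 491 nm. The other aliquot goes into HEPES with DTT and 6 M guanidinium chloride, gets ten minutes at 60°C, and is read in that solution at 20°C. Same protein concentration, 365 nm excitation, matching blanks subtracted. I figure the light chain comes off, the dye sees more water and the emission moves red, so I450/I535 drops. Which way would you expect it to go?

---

AEDANS emits further to the red as its surroundings become more polar and relax more freely. A native peak near 491 nm suggests a dye that is already fairly exposed but still has room to shift. Six molar guanidinium with heating should release and unfold the light chain, removing whatever shelter the protein provides.

Could the dye end up more buried instead? Heated S1 aggregates readily, and a released light chain could refold, so I would hesitate if this were heat alone or if the denaturant were diluted before reading. Here the sample stays in 6 M guanidinium with DTT, which should keep the chains unfolded and soluble at 20°C. The dye's thioether linkage should also survive both the DTT and the brief heating.

Then I wonder about the optics. Guanidinium changes the refractive index and may add background, but matched blanks handle the background, and a uniform change in brightness cancels in the ratio. With 365 nm excitation, the water Raman band falls near 417 nm, clear of a reasonably narrow 450 nm filter. ADP and beryllium fluoride contribute no meaningful absorption there.

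The two wavelengths lie on opposite flanks of the emission band, so even a modest red shift reduces the 450 nm signal relative to 535 nm, although both may dim. I am fairly confident that I450/I535 will drop in the denatured sample, and I would order the filters as planned.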